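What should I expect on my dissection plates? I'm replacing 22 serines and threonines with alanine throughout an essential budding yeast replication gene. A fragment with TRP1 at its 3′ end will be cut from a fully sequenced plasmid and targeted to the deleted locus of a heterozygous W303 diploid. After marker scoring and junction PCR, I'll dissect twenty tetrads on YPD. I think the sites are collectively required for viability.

Best answer: Synthesis errors are the first thing most people would query, and your sequenced plasmid disposes of them. But that verifies the input to a process which takes place beside a second, unmodified copy of the information. When a cell has both, some of the introduced differences may be overwritten, probably by recombination or repair, without disturbing the ends of the insert.

For you, the spare copy is the homologue that keeps the diploid alive. If your hypothesis is right and the allele stays whole, expect two live spores per tetrad, both Trp-negative. If critical sites are restored, you could instead see four live spores with TRP1 segregating 2:2, exactly as though your hypothesis were wrong. Nobody can give you a reliable frequency for this.

Correct markers and junctions can accompany an allele that has shed mutations, so the plates need a genotype beside them. Spread your dissections over several independent transformants. Where Trp-positive spores grow, sequence the entire gene from their genomic DNA and check all 22 positions, with special care at the 5′ end, far from your marker. Mixed peaks suggest an extra wild-type copy. Where marked spores die, sequence the integrated allele in the parent diploid, since that may be your complete mutant.

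Repeated reversion wouldn't itself prove that a site matters. In that event, introduce the full allele with its own promoter on a centromeric plasmid, sporulate, and look for haploids with both deletion and plasmid. Resequence any you get, and run the wild-type gene on the same vector in parallel.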